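A ratio cannot tell you which of its two numbers changed. Biochemists, for instance, catch one protein using another as bait, then divide the catch by the bait recovered. Sometimes binding itself helps the bait survive washing. A mutant that binds poorly then lowers both numbers, and much of its defect disappears in the division. The trouble can arise wherever a supposed constant takes part in the process under study.

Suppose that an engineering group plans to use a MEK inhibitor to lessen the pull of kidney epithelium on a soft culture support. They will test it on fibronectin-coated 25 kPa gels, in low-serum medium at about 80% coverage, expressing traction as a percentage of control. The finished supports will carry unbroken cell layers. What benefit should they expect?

That percentage rests on a living denominator, which may change as the culture matures and carry the result with it. Untreated traction, like recovered bait, needs to be inspected separately. How it behaves is a matter of observation: in kidney cells on such gels, it can sink nearly threefold as the last gaps close. MEK-inhibited cells keep a steady, middling pull. The engineers could therefore see an encouraging reduction in their test, then find treated layers pulling harder than untreated ones on the finished support.

An effect measured at one matched coverage can reverse at another. The evidence is slim and the cause unknown, so they should check in their own medium. That means growing treated and control cells to both 80% and full coverage, with equal culture time and drug exposure, on two or three gels each in at least three experiments. They should plot all four absolute tractions to see which group changes, and judge the benefit from the closed layers.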